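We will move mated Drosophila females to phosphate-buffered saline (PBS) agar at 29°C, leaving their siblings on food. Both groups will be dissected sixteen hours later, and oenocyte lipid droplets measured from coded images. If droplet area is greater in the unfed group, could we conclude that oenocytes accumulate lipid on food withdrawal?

Scoring bias is the obvious objection, and coding the images answers it. I also considered that the substitute for food changes more than calorie supply. Such side changes can end an experiment early, which misleads when death is taken to mark empty stores or when late stages are wanted. Flies on PBS agar can indeed die days sooner than those on a defined diet's mineral base, for unresolved reasons, and so miss lipid changes that emerge after about day five.

This proposal, however, stops at sixteen hours. It examines an acute response in living flies, for which conventional starvation media remain suitable, and makes no estimate of endurance. Greater droplet area would support the stated conclusion. I recommend proceeding on PBS agar as written.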